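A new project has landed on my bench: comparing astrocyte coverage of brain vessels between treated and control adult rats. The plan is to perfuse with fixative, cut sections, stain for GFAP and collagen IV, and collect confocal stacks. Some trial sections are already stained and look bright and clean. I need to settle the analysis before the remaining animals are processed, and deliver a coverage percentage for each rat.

What matters most is how I define the vessel surface. In this tissue, heavily GFAP-wrapped segments often show little or no collagen IV, even in healthy rats and after pepsin at 1 mg/ml for 50 minutes at 37 °C. A collagen mask would tend to discard my best-covered vessels and lower the result, perhaps unequally between groups. Poor antibody access is an untested explanation, so I will not call the gaps lost basement membrane. The evidence is limited and qualitative, which means validating everything here.

1. I will label vessels independently and confirm that the label survives processing and runs through GFAP-dense stretches. In mice, tomato lectin can miss roughly two fifths of vessel area, while a cold-perfused fluorescent dextran–acrylamide cast marks nearly all of it and preserves GFAP. I will try the cast, knowing it needs testing in rats. Fluorescent gelatin can reduce GFAP-positive area in mice, so any fill gets compared with conventionally fixed controls.

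2. I will build the surface from that channel alone. Patching it with GFAP would tie my denominator to the signal I am measuring.

3. In pilot animals from each group, I will compare the collagen-negative fraction of GFAP-rich and GFAP-poor segments at matched depth and caliber.

4. I will measure the offset between the vessel label and clearly apposed processes, choose a contact distance from it, and hold that constant.

5. For each rat, I will calculate 100 × surface area within that distance of GFAP / total vessel surface area.

6. I will repeat the calculation on collagen-positive segments alone. The difference estimates the bias.

The existing two-channel sections can support only a description, or a number explicitly restricted to collagen-positive segments, with the gaps mentioned in the legend.

Finally, normal coverage would not prove normal endfeet. I will cross-check with electron microscopy for swelling and with immunoblots of isolated vessels, remembering that their GFAP may also reflect expression and attachment strength.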